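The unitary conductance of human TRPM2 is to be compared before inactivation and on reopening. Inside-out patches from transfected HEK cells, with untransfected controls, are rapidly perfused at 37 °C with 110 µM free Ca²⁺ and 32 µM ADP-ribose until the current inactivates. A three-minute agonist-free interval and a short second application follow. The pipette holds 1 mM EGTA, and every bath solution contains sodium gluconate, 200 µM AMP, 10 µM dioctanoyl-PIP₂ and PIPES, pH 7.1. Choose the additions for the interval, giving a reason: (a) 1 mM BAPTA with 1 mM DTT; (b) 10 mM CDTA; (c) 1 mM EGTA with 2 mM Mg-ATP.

The comparison needs channels that have really inactivated to open again. Human TRPM2 inactivation in excised patches can be effectively irreversible on ordinary washout, so I could have stable seals, silent untransfected patches and a clean first response, yet nothing to measure the second time. Worse, a few channels that never inactivated could supply openings of identical conductance and pass for recovered ones. The interval should therefore give recovery its best chance, beyond merely closing the gate.

Loss of PIP₂ is an unlikely obstacle because it is supplied throughout. That removes the main reason for Mg-ATP, which would also introduce magnesium and could resensitise endogenous calcium-activated channels that the AMP helps suppress. DTT would help if oxidation were responsible, but nothing here particularly points to that. BAPTA's speed matters little over three minutes of rapid perfusion, and the pipette EGTA already limits calcium arriving from outside.

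What remains is how thoroughly divalent ions are removed. Concentrated gluconate salts can carry appreciable calcium and trace metals. At pH 7.1, 1 mM EGTA or BAPTA would leave free calcium roughly in the nanomolar range. That is enough to stop activation, but a tight site holding the channel inactivated could keep refilling. CDTA binds calcium more tightly, is offered at ten times the concentration, and should bring free calcium about a hundredfold lower while also capturing magnesium and trace metals. I cannot establish from these facts that a bound ion maintains inactivation, but this is the candidate cause that the common solutions leave least well addressed. Such low divalent levels may cost some seals, whereas carryover should be brief with rapid perfusion, and both conductances will be measured in the same activating solution.

I choose (b), 10 mM CDTA, for its more complete removal of divalent ions. In the first multichannel patches, I would compare the second response with the residual activity just before washout. If it is clearly larger, the conductance comparison can proceed. If it is not, those openings may be survivors and should not be reported as reopening.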